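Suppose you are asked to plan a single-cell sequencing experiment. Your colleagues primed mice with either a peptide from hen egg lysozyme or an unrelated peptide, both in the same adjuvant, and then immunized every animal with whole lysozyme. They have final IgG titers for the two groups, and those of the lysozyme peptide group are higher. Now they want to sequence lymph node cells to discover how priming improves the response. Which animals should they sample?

Before paying to explain an improvement, establish that there was one. An unrelated peptide can itself cut the later antibody response by about threefold, even if it has no homology to the antigen or host and provokes nothing detectable after priming alone. Your colleagues could be looking for a mechanism in the wrong mice.

First, repeat the immunization with three concurrent groups: lysozyme peptide in adjuvant, unrelated peptide in adjuvant and, crucially, adjuvant alone. Add a buffer group to see what the adjuvant does, and a second unrelated peptide if you can. All receive identical lysozyme doses.

Second, allow about 16s²/d² mice per group for 80% power, where s is the standard deviation of log10 titers and d is the log difference you seek. Multiple comparisons call for more.

Third, label the mean log titers T for test, C for control and A for adjuvant alone. Notice that T − C = (T − A) + (A − C). So far, your colleagues have measured only the sum. Estimate all three contrasts by ANOVA with Tukey intervals, and take 10^difference for fold changes.

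Fourth, decide who moved. Enhancement requires T above both A and C. If T sits near A with C below, the control suppressed the response. Wide intervals settle nothing.

Fifth, at the final time point, measure responses to the unrelated peptide itself, and compare that group's lysozyme-specific cytokines with those of the adjuvant-only mice.

Sixth, assay antibodies to individual lysozyme peptides, since reactivity to the priming peptide and its overlapping neighbors can rise while the total stays put.

The evidence for suppression is narrow, and we don't know how common it is, so you cannot just divide the old result by three. Let the repeat identify the group that changed, and then sequence that group alongside the adjuvant-only animals.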